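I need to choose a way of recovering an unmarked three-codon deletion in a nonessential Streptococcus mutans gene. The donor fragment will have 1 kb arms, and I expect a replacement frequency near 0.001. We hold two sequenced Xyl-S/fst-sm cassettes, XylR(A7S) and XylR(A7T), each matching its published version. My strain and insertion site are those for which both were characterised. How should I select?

The tiny edit might seem hard to recombine, but the long arms supply the homology. Choosing between near-identical cassettes gives me more pause, because a finely balanced inducible toxin can lose its effect on changing host. In S. gordonii, A7T selects about a thousandfold while A7S does almost nothing, so there I would confirm the allele and compare variants at my locus.

That problem needs a setting in which the variants diverge. Mine is S. mutans, at their established site, where both reduce counts about 10,000-fold. Either will do, and comparing them would add nothing.

I'll use A7S in the usual way and select replacements on 1% xylose beside the normal no-DNA control. About nine colonies in ten should be correct, so I'll pick four, confirm marker loss and sequence the edit.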